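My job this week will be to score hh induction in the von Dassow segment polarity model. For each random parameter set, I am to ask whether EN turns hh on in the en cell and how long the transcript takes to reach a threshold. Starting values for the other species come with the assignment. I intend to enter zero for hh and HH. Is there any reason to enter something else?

Zeros do cause trouble in this model when screening for stripes. Leaving ci, ptc and their proteins empty loses most workable sets, which is why they should begin at each set's own steady state outside the en stripe. But those genes are already expressed before en comes on.

Here, the appearance of hh is the very thing I am scoring. Preloading it would build in the answer and spoil the time to threshold. I'll start hh and HH at zero, use the other values as supplied, and time the rise.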